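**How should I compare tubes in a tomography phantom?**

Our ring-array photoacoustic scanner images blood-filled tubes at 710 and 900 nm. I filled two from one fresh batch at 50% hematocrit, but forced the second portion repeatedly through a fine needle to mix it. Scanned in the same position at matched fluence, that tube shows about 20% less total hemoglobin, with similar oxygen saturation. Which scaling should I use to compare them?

Don't rescale them to match, because the needle probably ruptured cells. With concentrated blood in the near infrared, reported "total hemoglobin" roughly follows intact-cell hematocrit, even when all the pigment stays in the tube. Calculate the fraction lysed as 1 − (treated reading/untreated reading). Yours suggests about 20%, leaving a hematocrit near 40%.

This rule isn't well established across scanners, so calibrate yours using the same blood blended with 0–30% of its own lysate. Also spin both samples and assay their whole-sample hemoglobin. Fewer packed cells with unchanged hemoglobin would confirm the explanation.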